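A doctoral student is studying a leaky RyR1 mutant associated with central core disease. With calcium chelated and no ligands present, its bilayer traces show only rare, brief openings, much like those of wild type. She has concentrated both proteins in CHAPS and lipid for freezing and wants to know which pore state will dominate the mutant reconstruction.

Grid populations reflect the closed state's stability after both mutation and preparation have reduced it. Resting traces test the mutation alone, while wild-type grids test CHAPS with lipid alone. Either may leave the pore shut although together they open it. A useful predictor must therefore include a push, so she should record both proteins with 2 mM ATP at 40 nM free calcium. Much greater mutant activity warns of an open majority. Since this does not hold for every disease mutant, she should check pilot fractions against identically prepared wild type, expecting only the ranking to match the recordings.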